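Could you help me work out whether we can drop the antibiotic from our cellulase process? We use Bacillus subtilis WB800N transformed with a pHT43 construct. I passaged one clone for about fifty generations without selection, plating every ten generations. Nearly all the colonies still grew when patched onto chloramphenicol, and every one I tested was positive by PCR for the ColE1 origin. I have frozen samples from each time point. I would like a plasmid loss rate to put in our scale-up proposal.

Neither readout can give you that rate yet. WB800N carries an old pBR322-derived insertion with the ColE1 origin, bla, part of tetA and a neo-disrupted cat. Your PCR should therefore be positive even after plasmid loss. Your vector can also recombine into that insertion, and chromosomal resistance would look like excellent plasmid stability.

1. Revive the starting clone, several final colonies and untransformed WB800N.
2. Miniprep each after 30 minutes at 37 °C in 1 mg/mL lysozyme.
3. Compare uncut and digested preparations with your original construct. Require free plasmid and its whole fragment pattern, both absent from the host.
4. If DNA is scarce, transform E. coli and digest several recovered plasmids. This is weaker evidence, since rare excised circles also transform.
5. If the starting clone fails, the series cannot measure plasmid loss. Repeat it with a verified clone, preferably in the remnant-free host KO7.
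6. If it passes, score colonies from each time point for free plasmid, and estimate loss from those fractions.

How often integration occurs has not been measured, and it can coexist with free plasmid. Chromosome-vector junction PCR can check your clones. Confirm that cellulase yield holds before dropping selection.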